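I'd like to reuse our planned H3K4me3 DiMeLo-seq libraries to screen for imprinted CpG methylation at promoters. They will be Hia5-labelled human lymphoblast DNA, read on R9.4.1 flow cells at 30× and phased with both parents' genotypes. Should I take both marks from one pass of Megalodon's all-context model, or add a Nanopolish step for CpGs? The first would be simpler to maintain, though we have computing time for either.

Assigning reads to the wrong parent is what people generally fret about, but having both parental genotypes puts your phasing on firm ground.

The less obvious issue is that your two comparison groups will carry unequal amounts of a second modification. Comparing within one sample cancels errors only when they fall equally on both sides. A nearby mark can upset a classifier, probably by producing signal shapes it hasn't learned, and then the more heavily marked side suffers more.

At an imprinted promoter, H3K4me3 usually favours the active allele, so that allele will collect more 6mA and get the worse CpG calls. We don't know whether this would raise or lower its apparent methylation. You could miss true imprints, or nominate promoters whose alleles differ only in labelling.

Take the second route. Megalodon's all-context model does well without 6mA but loses much of its CpG accuracy with it. Nanopolish's hidden Markov model stays accurate despite having no model of 6mA, which is known from its performance and couldn't have been assumed. After Guppy high-accuracy basecalling and minimap2 alignment, run `nanopolish index` and `nanopolish call-methylation`. For each haplotype, count ratios of 1.5 or above on the log-likelihood scale as methylated and −1.5 or below as unmethylated, discarding the remainder. Obtain 6mA separately, preferably from nanoHiMe, in windows of roughly 50 bp.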